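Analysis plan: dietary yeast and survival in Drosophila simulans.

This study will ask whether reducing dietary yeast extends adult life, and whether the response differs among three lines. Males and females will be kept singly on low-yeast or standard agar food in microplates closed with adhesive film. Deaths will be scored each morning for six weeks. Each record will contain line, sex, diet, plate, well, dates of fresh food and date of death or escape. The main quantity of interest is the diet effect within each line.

Deaths in sealed wells of moist food can reflect the housing as well as the animal's ageing. Water condenses as a plate sits, and the droplets appear to kill flies accidentally. Because susceptibility depends on strain, weekly replacement could distort the diet response differently in each line, even with plenty of food left.

**Housing schedule.** Our principal safeguard will be to give every group new plates every 2–3 days, on Monday, Wednesday and Friday. If staffing is short, we will reduce plate numbers. We will not substitute larger wells, which offer no rescue and may reduce late-life survival.

**Preparation.** We will fill 96-well plates with about 170 µL per well and seal them after cooling and surface drying. Flies will be aspirated, awake, through crosses in the film and retain their positions. Fans and uniform illumination will limit temperature differences.

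**Pilot.** Each combination of line, sex and diet will be followed in replicate weekly plates, frequently changed plates and standard vials. The pilot will last six weeks, since a short one could miss harm to old flies. Any longer interval must suit the most sensitive group and will apply to all.

**Diagnostics.** We will record droplets at every transfer and whether each dead fly is wet or stuck. For each group and each day since transfer, we will calculate:

daily mortality = deaths that day ÷ flies alive at the start of that day.

A rate that repeatedly increases with plate age and drops on fresh plates will be flagged as a probable housing problem.

**Estimation.** We will compare survival between diets within each line and sex, accounting for plate and censoring escapes and survivors. Line differences that diminish with frequent transfers will not be taken as evidence about ageing.

**Limits.** These precautions draw on sparse evidence from male D. melanogaster. The role of condensation is unconfirmed, and we will not assume that frequent transfers restore full lifespan.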